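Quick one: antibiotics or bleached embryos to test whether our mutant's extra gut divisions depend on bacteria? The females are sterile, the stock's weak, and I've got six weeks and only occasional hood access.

Use antibiotics on adults. Bleaching costs embryos from a weak stock, only a fraction will be mutant, and keeping cultures axenic needs regular sterile handling.

1. Expand the stock now, and collect mutants and sibling controls in rolling batches.
2. Add ampicillin and metronidazole at 100 µg/ml each, neomycin at 100 µg/ml and vancomycin at 50 µg/ml to food cooled below 55°C.
3. Split both genotypes between antibiotic and vehicle food, matched for age, sex and mating status. Treat for seven to ten days, flipping every two days.
4. Check clearance by plating surface-sterilised, homogenised flies on MRS and LB. Heterozygous vial mates will spare your mutants.
5. Count pH3 blind in 15 to 20 guts per group, spread over at least three vials.

If the gap between mutant and control closes, bacteria probably contribute. Antibiotics can affect the host directly, so check that treated controls still divide after bleomycin. If the gap persists with clean plates, ongoing bacterial exposure probably isn't needed, though a larval effect remains possible. That is when bleaching becomes worth the effort.

Plate the untreated mutants too, since a higher bacterial load could itself explain their extra divisions. Without larvae churning the food, vials of sterile females may be more prone to microbial slime, so check the surface and house mutants with their fertile siblings to match exposure.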